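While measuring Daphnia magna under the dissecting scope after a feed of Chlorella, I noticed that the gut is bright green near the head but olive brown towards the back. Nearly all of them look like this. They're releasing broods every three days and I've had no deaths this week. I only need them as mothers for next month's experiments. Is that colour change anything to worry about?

No, that's what a healthy, well-fed Daphnia gut looks like. Chlorella is still bright green when it enters at the head end, and its chlorophyll breaks down as the cells are digested, so the contents turn olive or brown on their way back. How much of the gut looks green depends mostly on how recently and how heavily you fed them. Broods every three days with no deaths are just what you'd hope for at around 20 °C.

To have good mothers next month, keep the food and temperature as they are, with about 16 hours of light a day. Allow roughly 50 to 100 mL per adult, renew the medium two or three times a week, and remove the young as you go, since crowding and food shortage encourage males and resting eggs.

It's worth planning around their age, as today's adults may be past their best by then. About three weeks before you need experimental animals, start a fresh group of mothers from their neonates, with a spare group in a separate vessel. Use the third to fifth broods for the experiments, because first-brood young tend to be smaller and more variable. If you move the mothers into fresh medium the day before, everything you collect will be under 24 hours old.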